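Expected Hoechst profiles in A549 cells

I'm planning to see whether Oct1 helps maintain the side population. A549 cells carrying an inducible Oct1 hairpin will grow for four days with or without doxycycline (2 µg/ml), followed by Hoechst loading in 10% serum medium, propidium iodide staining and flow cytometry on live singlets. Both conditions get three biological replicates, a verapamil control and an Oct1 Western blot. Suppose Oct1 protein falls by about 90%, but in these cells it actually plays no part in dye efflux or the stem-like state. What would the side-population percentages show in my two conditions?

Your side population reflects the balance between Hoechst entry and export, which in A549 is largely through ABCG2. If Oct1 has no role in efflux or the underlying cell state, removing 90% of it leaves that balance alone. Any difference would have to come from something else that separates the two conditions.

The main candidate is induction itself, since only one arm receives doxycycline and expresses a hairpin. Doxycycline can inhibit mitochondrial translation, and four days at 2 µg/ml, roughly 4 µM, may shift metabolism or slow growth somewhat. To shrink the side population substantially, though, it would have to deprive the pumps of ATP, compete effectively with the dye or lower transporter expression. Glucose-fed A549 cells should maintain their ATP, little doxycycline remains if you load in fresh medium, and their ABCG2 expression is supported by constitutively active NRF2. Hairpin expression could have off-target effects, but there is no particular reason to expect yours to hit efflux. A doxycycline-treated non-targeting line and a second hairpin would matter for attributing a drop, but I wouldn't predict one.

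I also considered the 10% serum, which can alter the effective dye loading and hence the absolute percentage. It is the same in both arms, so with matched cell density, dye concentration and loading time it shouldn't create a difference. Your verapamil samples will show whether the dim tail is resolved and depends on efflux.

I would expect about the same side-population percentage with and without doxycycline, within replicate variation, despite the clear knockdown on your Western blot. Both conditions should show a similar tail that is low in Hoechst blue and red and shrinks markedly with verapamil. Its absolute size will depend on your cell stock, staining and gate.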